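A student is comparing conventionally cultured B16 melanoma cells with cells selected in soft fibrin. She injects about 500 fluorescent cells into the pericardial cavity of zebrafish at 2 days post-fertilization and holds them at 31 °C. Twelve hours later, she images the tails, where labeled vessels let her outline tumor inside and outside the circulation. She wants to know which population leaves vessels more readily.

**How do these images come about?** Circulating cells lodge in the tail, and some cross the vessel wall.

**When would one time point mislead?** It can mislead over several days, when yolk grafts may grow, stall, shrink, or peak and then collapse. Labs see different patterns, so those experiments need checking with daily images at two sites.

**Does that apply here?** No. Her pericardial assay ends at 12 hours, before substantial division and days before B16's expected drop. She should simply compare extravasated area divided by total tail tumor area between groups.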